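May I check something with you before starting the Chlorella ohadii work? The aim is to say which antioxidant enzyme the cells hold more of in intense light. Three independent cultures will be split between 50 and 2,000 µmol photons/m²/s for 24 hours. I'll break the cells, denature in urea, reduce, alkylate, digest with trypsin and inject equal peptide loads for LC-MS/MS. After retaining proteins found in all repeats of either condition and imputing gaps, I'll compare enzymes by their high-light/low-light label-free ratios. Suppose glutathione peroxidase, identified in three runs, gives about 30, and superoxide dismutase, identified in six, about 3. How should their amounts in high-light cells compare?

You can't tell from those ratios which enzyme is more plentiful. Each compares a protein with itself across conditions, so it says nothing about how one protein stands against another. If glutathione peroxidase goes from 1 unit to 30 while superoxide dismutase goes from 100 to 300, the dismutase is still ten times as abundant. Other starting amounts would reverse that.

Then there are those three identifications. Given your filter and the direction of change, they must be the three high-light runs, so the low-light values were all imputed. The 30 therefore depends largely on the number your software filled in. The peroxidase is probably induced, but it could still be scarce.

Your samples can still address the question, though. I'd take the measured high-light intensities and calculate iBAQ, which divides each protein's summed intensity by its number of theoretically observable peptides, then total the isoforms of each enzyme. That gives a rough molar comparison. If the two come within a few-fold, spike in known amounts of isotope-labelled peptides to settle it.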